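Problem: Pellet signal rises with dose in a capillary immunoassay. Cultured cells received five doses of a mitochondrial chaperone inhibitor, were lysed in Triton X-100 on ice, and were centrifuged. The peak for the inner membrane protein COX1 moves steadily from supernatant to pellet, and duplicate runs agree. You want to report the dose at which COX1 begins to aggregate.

Sonicate half of each fresh lysate in its detergent before centrifuging, and compare it with the untouched half. Mild detergent can leave a membrane protein in easily dispersed material that sediments alongside resistant aggregates. Either may increase with dose, so a smooth curve cannot identify which you have.

1. Match lysates at about 2 mg/mL, reserve input, and split them.
2. Give one half eight 5-second pulses on ice, without foaming.
3. Spin both at 20,000 × g for 15 minutes at 4°C, keeping the supernatants.
4. Wash pellets twice with PBS and dissolve them in the starting volume of buffered 8 M urea, 1% SDS.
5. Dilute all fractions equally into an instrument-compatible buffer. Check recovery against input and plot pellet/(pellet + supernatant) for both halves.

Choose a power that extracts SOD2 and VDAC while leaving a known aggregate pelleted. Take the onset of resistant aggregation from the sonicated curve. If that curve stays at the vehicle level, report a dose-dependent increase in detergent-insoluble, sonication-sensitive COX1.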